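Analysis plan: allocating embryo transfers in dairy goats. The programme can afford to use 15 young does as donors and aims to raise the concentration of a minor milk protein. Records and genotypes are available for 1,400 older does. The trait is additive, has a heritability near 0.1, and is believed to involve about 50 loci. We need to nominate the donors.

We will compare a tuned random forest with GBLUP before nominating donors. Trees can exploit a few large QTL, which GBLUP's equal marker variances neglect, and small, noisy references favour this modest advantage. QTL number largely decides the winner, since only the forest deteriorates appreciably as loci multiply. Because the crossover is uncertain, we will simulate 50, 100 and 5,000 QTL, tune separately, and compare next-generation accuracy across 20 paired replicates. The winner in scenarios matching the variance explained by our top regions will rank the does.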